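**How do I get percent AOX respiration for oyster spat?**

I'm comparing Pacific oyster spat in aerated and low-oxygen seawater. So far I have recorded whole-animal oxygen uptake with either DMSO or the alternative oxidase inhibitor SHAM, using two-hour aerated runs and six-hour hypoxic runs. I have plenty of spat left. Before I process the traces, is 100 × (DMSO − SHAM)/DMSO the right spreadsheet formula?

**Best answer:** That formula could give you a negative percentage in aerated water and an inflated one in hypoxia. High doses of SHAM or cyanide alone can drive oxygen use in unstressed animals to around two or three times normal, yet depress it under stress. The rest of respiration cannot be assumed to hold still.

Rerun both conditions with DMSO, SHAM, KCN and KCN + SHAM, using about ten spat per group and blanks for each treatment. Keep solvent and pH equal. Equalize the durations too, because yours are confounded with oxygen level. Beforehand, find the lowest SHAM dose that gives maximal inhibition with KCN present.

Your spreadsheet formula should be **rate(KCN) − rate(KCN + SHAM)**. Label it apparent AOX capacity, since it assumes SHAM is specific and doesn't measure flux in untreated spat. List what remains with both drugs as residual uptake.

Labs get mixed results, and oysters may not show the rise, so check each drug against DMSO. If either increases uptake, or their separate reductions add to well over 100%, drop percentages altogether.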